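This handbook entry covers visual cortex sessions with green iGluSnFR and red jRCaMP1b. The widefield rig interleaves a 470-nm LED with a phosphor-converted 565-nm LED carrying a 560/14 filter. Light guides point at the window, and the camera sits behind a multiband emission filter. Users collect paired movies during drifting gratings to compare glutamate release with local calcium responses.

1. Compare the 565-nm LED's entire spectrum with its filter's blocking range. The LED also produces light near 425 nm, which can pass the bandpass and put iGluSnFR fluorescence into frames you would assume were purely red.

2. Install a 450-nm longpass on that LED. This is the essential step, because both the calcium measurement and any later subtraction depend on clean red frames.

3. Take 565-nm images of an iGluSnFR-only sample with the longpass on and off, since the leak's size cannot be assumed. Signal loss beyond ordinary filter attenuation confirms it. Refit the longpass and redo affected sessions.

4. Image purified green protein, red protein and buffer at several powers and exposures, because crosstalk depends on the ratio of LED energies (power × exposure). At your ratio, each protein's blank-subtracted slope of off-peak against on-peak fluorescence is its C.

5. Where red contamination matters, apply F470 − C(red) × F565 before ΔF/F. The longpass cannot stop blue light from exciting jRCaMP1b.

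6. Look for a negative zero-lag dip in the cross-correlation, which suggests overcorrection. Do not tune away real covariation.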